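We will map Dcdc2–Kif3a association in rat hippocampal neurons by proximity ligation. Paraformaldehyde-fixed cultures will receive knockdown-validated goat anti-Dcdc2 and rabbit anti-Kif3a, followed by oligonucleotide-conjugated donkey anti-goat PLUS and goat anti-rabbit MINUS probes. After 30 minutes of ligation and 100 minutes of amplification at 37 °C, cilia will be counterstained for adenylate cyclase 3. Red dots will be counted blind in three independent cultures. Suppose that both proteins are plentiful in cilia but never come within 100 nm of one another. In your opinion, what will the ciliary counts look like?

Proximity ligation produces a dot when a PLUS and a MINUS probe sit within a few tens of nanometres, allowing connector oligonucleotides to be ligated into a circle and amplified. It reports on the target proteins only if each probe binds solely to its intended primary antibody.

Here that condition fails. The MINUS probe is itself a goat antibody, so the donkey anti-goat PLUS probe will bind it. Wherever rabbit anti-Kif3a recruits a MINUS probe, a PLUS probe can attach directly, forming a ligatable pair with no Dcdc2 involved. This is the anti-goat antibody's ordinary high-affinity binding, so it will be far stronger than occasional nonspecific sticking, and routine blocking and washing won't remove it.

I would therefore expect plentiful ciliary dots, possibly merging into continuous signal, even though the proteins never come within 100 nm. They will follow Kif3a and will also appear elsewhere in the neuron where it is present. Blind counting and three cultures will reproduce the false association, while knockdown validation of the primaries says nothing about the probes binding one another.

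Replace the MINUS probe with donkey anti-rabbit, and include controls omitting each primary in turn, along with Dcdc2 knockdown. With the present probes, dots will persist when anti-Dcdc2 is omitted. With two donkey probes, ciliary counts should fall to near background at the separation you describe.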